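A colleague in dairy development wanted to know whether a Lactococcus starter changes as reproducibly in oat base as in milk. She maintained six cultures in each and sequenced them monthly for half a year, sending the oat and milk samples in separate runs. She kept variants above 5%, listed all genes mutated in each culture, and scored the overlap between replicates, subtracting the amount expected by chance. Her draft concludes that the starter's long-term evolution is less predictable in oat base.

That conclusion could mistake a surplus of momentary calls for a difference in lasting evolution. Jaccard overlap divides the number of genes two cultures share by the number mutated in either. A gene hit in one culture, in one month only, increases the divisor and contributes nothing shared. If oat base supports more short-lived variants, or its run produced more errors, it will tend to score lower.

Her two precautions do not settle this. A variant that reaches 12% once passes her threshold. Chance overlap between short lists drawn from a few thousand genes is close to zero, so subtracting it changes little. The draft needs the same comparison with single-month mutations left out.

She should return to the individual variants, with ancestral, synonymous and low-frequency calls excluded, and count the months in which each occurs in each culture. This must precede grouping by gene, or different mutations in March and May could be mistaken for one survivor. Alongside her original lists, she should then build lists from mutations observed in at least two months, including those that never fixed.

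The number of genes removed from each culture should be examined against substrate, coverage and run. Here substrate and run coincide, so separating them would require resequencing some samples together.

For both sets of lists, she should subtract mean oat overlap from mean milk overlap and test the difference by reallocating whole cultures between groups. Pairwise scores are not independent observations. A further pass should restore high-frequency variants first detected in month six, as these could not have been seen twice.

The revision should show both differences and their P values, with the long-term claim based on repeated detections. A gap that collapses while oat cultures lose more genes points to transients, whereas a surviving gap needs further explanation. Losing significance would not prove the substrates equivalent, and repeated detection would not prove that a mutation is beneficial.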